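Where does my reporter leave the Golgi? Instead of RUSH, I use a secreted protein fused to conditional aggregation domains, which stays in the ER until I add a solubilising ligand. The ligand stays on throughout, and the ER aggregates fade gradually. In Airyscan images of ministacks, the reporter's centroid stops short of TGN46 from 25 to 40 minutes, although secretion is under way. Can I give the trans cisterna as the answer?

A centroid is the sum of each pool's position multiplied by its share of the signal. Put 35% at the cis face (0) and 65% in the TGN (1), and you measure 0.65 with nothing in between. Your dissolving aggregates could sustain that mixture just as RUSH can, so the reporter may already be concentrating in the TGN.

Keep imaging to an hour or more, with cycloheximide, until the ER store is gone but the stacks remain measurable. See whether the centroid moves beyond galactosyltransferase.

Also fix cells mid-plateau for immunogold EM. Find the cis side with GM130 and count the proportion of gold per cisterna and in the tubular network beyond, across more than 15 stacks. You are looking for a peak at each end.

Finally, include a furin site and blot lysates and supernatants. A mostly uncut cellular pool and an entirely cut secreted pool point to TGN transit, though furin also works downstream.

Trust agreement among the three. Reports vary between labs and mostly concern HeLa, so confirm this with your release system.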